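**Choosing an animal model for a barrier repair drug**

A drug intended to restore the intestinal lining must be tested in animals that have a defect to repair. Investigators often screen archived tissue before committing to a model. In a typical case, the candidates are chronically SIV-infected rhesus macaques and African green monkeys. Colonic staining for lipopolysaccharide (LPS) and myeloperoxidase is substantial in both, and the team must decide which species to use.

Similar staining does not make these models equivalent. Even in health, green monkeys exceed healthy rhesus in both markers and match some chronically infected rhesus, while keeping intact epithelium and almost LPS-free peripheral nodes. They may offer nothing to repair, because local signal also reflects retention and resident cells.

For each candidate, subtract the mean of uninfected animals of the same species. Measure the percentage of epithelial length damaged using claudin-3, and stain a distant node for LPS. Choose the model in which a rise above baseline accompanies breaks and spread.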